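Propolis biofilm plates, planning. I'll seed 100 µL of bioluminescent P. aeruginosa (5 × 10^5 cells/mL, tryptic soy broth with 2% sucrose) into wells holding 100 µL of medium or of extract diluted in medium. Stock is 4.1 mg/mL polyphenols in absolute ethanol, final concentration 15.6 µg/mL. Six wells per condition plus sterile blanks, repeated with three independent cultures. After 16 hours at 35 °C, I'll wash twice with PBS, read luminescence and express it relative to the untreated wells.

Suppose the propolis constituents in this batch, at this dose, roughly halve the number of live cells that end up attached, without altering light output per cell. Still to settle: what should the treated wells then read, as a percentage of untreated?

The stock is in absolute ethanol, so treated wells get some solvent that untreated wells don't. Going from 4,100 to 15.6 µg/mL is about a 260-fold dilution, leaving 0.38% ethanol by volume. Suppressing P. aeruginosa growth or biofilm generally takes a few percent, so this is too little to account for a drop in attached cells.

The washes remove unattached bacteria, and with light per cell unchanged, luminescence tracks the live cells left behind. Treated wells should therefore read about 50% of untreated. I'll subtract the sterile blanks, average the six wells per condition, calculate the percentage for each culture, and report the mean and spread of the three values.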